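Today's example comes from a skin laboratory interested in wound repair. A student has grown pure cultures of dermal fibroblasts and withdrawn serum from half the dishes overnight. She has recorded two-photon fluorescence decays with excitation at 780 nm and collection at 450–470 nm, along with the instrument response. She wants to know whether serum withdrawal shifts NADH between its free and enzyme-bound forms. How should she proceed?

The standard treatment is to fit two exponentials and call the fast one free NADH and the slow one bound. Its weakness is that a fit cannot tell you which molecule emitted the light. In keratin-rich cells, such as basal keratinocytes, keratin glows in the same band with a lifetime near 1.5 ns and gets counted as bound NADH, especially from about 780 nm upward. With those cells you would excite at 720–750 nm and test the assignment with a wavelength sweep and keratin controls.

Now look at what she grew. These are dermal fibroblasts, whose intermediate filaments are made of vimentin. They come from skin, but they have no keratin network to contribute light. Her 780 nm recordings are usable, and the standard treatment is the right one.

So let us go through it. She first outlines the cells, excludes the background, and bins neighbouring pixels where photons are scarce, using the same rules for every dish.

Next she fits a₁exp(−t/τ₁) + a₂exp(−t/τ₂), convolved with her instrument response, and checks that the residuals show no systematic pattern. She should expect a fast lifetime of roughly 0.4 ns and a slow one several times longer.

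Then she calculates a₁/a₂ as her estimate of the free-to-bound ratio. She also calculates the amplitude-weighted lifetime, τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), which tends to reproduce better than either component alone.

Finally, she compares the distributions between fed and starved cells, treating independent cultures as her replicates. If the ratio rises and τm falls, she reads that as a shift toward free NADH, with the ordinary understanding that other cellular molecules fluoresce a little too.

She has no reason to repeat the imaging, blot for keratin or silence it. She can analyse the files she already has this afternoon.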